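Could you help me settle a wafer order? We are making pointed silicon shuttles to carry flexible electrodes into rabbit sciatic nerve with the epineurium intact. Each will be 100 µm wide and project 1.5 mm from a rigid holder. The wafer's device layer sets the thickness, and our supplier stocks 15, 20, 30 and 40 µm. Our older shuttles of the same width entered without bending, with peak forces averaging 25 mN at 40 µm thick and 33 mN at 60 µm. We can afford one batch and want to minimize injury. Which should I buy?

The 30 µm layer is your best candidate. The choice depends mostly on how well the nerve holds the tip.

The customary buckling calculation treats the tip as pinned, with an effective length factor K = 0.7. On a tough, rounded nerve, however, a point can slide, or catch and then move as the nerve rolls. Design for a free tip, K = 2, which leaves about an eighth of the load capacity.

1. Start with a penetration force F of 25 mN. Your stiff shuttles are a suitable source, since flimsy ones record only easy entries.

2. Require π²EI/(KL)² > F with K = 2. Use modulus E = 169 GPa, length L = 1.5 mm and I = wt³/12, where w is width and t is thickness.

3. Solve t = [12F(KL)²/(π²Ew)]^(1/3). This gives about 25 µm, twice the pinned answer.

4. Update the force for that thinner section. Extrapolating your measurements linearly and iterating gives roughly 18 mN and 23 µm. Confirm this force with short, stiff pieces if possible.

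5. Add a separate margin for force scatter and fabrication tolerance. At 30 µm, capacity is about 42 mN against an estimated 21 mN demand. Both thinner options fall short. The 15 µm layer appears to have nearly a threefold margin when pinned, yet carries only about 5 mN when free.

6. If 30 µm is too damaging, shorten the overhang, use a stiffer material or add a rib, keeping K = 2.

Before committing the batch, record force and video while repeatedly inserting prototypes into fresh nerve at surgical angles. A secured, flat phantom can hide sliding. Puncture gives an abrupt force drop, whereas buckling gives bowing without it. Compare any failure loads with predictions for K = 0.7, 1 and 2. This check matters because the guidance rests on limited work in excised ganglia, and performance right at the calculated limit is untested.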